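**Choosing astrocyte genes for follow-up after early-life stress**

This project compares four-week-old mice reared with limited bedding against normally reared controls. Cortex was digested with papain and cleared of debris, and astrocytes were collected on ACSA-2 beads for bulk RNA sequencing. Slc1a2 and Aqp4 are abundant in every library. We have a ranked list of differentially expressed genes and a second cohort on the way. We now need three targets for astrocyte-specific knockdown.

1. **Postpone choosing targets.** About a third of these cells may be oligodendroglia, probably because some carry the ACSA-2 antigen. Unequal carry-over can mimic regulation, and abundant astrocyte markers identify only the majority population.
2. **Deplete O4-positive cells from the second cohort before ACSA-2 labelling.** This matters most, raising purity from roughly 60% to 85%. After debris and red cell removal, block Fc receptors, incubate with anti-O4 beads at the datasheet dose for 15 minutes at 2–8°C, wash, and load a magnetic column.
3. **Keep the flow-through and three 500 µL washes.** They contain the astrocytes. Only now add ACSA-2 beads, then select over two fresh columns.
4. **Stain each group for ACSA-2, O4 and viability.** Include an undepleted portion, because the expected purities rest on little evidence. Repeat depletion if well over 5–10% of live single cells remain O4-positive.
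5. **Sequence and rank again.** Some oligodendroglia persist, and microglia are not depleted. Accept a myelin or microglial gene as a target only if in situ hybridization places it inside astrocytes.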